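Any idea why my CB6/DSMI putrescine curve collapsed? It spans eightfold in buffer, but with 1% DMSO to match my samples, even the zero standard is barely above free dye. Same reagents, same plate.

The DMSO is most likely displacing your dye. At 1% it is about 140 mM, so even weak binding to CB6 can outcompete micromolar DSMI. Your zero standard then starts out almost fully displaced, leaving putrescine little to do. Expect to need roughly 0.005% or less at detection, though the limit depends on your reporter and buffer concentrations.

To find it, titrate DMSO from 0 to 1% into CB6/DSMI, including 0.002, 0.005, 0.01, 0.03, 0.1 and 0.3%, with and without saturating putrescine, plus a series of dye alone. A steady loss of enhancement with little change in free dye supports competition. Include a fresh bottle of DMSO to rule out contamination.

Assuming it is competition, I would try these in order:

1. Lower the DMSO to your limit with aqueous or more concentrated compound stocks. Even a 20 mM DMSO stock gives only 1 µM compound at 0.005%.
2. Remove the solvent. Dry the compound aliquots thoroughly under vacuum and redissolve them in buffer, treating blanks identically. Check recovery, as hydrophobic compounds may not redissolve and volatile ones can be lost.
3. Dilute the samples before detection. For an enzyme assay, you can run the reaction in 1% DMSO, stop it, and dilute it about 200 times into the reporter. Check with standards that enough putrescine remains to measure, since 100 µM becomes 0.5 µM.
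4. Retitrate the host and dye at the lowest DMSO you can manage. Higher concentrations can recover some signal, although CB6 solubility limits this and extra host makes low putrescine levels harder to detect. Dilute buffer, such as 10 mM Tris, also widens the window if the pH holds, but won't overcome the DMSO.

Don't assume another solvent will be safe, since acetonitrile, acetone and small alcohols can also bind CB6. Whichever route you take, keep the final solvent identical in standards and samples, including across compound dilutions. The buffer curve would make your DMSO samples look full of putrescine.

If you must keep 1% DMSO and can't dilute, measure putrescine by HPLC after dansyl or OPA derivatisation, by fluorescence after derivatisation with 1,2-diacetylbenzene (DAB), or with an amine oxidase assay and peroxide detection. Run standards in 1% DMSO to confirm the method tolerates it.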